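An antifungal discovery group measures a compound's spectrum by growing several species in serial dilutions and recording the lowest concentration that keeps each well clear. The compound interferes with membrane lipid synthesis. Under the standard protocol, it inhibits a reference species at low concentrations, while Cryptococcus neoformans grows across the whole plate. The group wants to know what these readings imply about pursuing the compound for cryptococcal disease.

Begin with what makes a well clear. A lipid synthesis inhibitor stops growth when the cell can no longer maintain a working membrane. The minimum inhibitory concentration (MIC) therefore depends on the cell's condition as well as on the compound.

That condition depends on the atmosphere. Standard plates experience about 0.04% CO2, while tissue contains about 5%, over a hundred times more. Cryptococcus remodels its membranes in response and can become more susceptible. There are thus two quantities, MIC(air) and MIC(CO2), linked by a shift:

S = MIC(air) / MIC(CO2).

The group has information only about the numerator. Replicates and quality controls share the same air, so they reveal nothing about S. It follows that MIC(CO2) must be measured before the species is dropped.

For S to reflect the gas, everything else must match. Make two twofold dilution plates, spanning 0.125–64 µg/mL if solubility allows, in RPMI 1640 with 165 mM MOPS at pH 7. Leave out serum and Tween 80, whose fatty acids could bypass the block. Use one suspension to give 1,000 cells/mL in 200 µL per well, and apply gas-permeable covers. Hold one plate in each atmosphere for 72 hours at 35°C, resetting the CO2 incubator if it runs at 37°C.

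Because CO2 can itself slow growth or acidify medium, require healthy drug-free wells and a stable pH. Score complete visual inhibition against each plate's own controls, with fluconazole as a comparator.

MICs commonly vary by one dilution, so trust S when it is reproducibly at least 4. If MIC(air) is off scale, S exceeds the top concentration divided by MIC(CO2).

Finally, report both values. Continue if MIC(CO2) approaches the reference species' MIC, and deprioritize if both tests are negative.

This reasoning rests on few compounds, and membrane remodeling is an unproven explanation. Measure S for every new compound, and assess efficacy in infection separately.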